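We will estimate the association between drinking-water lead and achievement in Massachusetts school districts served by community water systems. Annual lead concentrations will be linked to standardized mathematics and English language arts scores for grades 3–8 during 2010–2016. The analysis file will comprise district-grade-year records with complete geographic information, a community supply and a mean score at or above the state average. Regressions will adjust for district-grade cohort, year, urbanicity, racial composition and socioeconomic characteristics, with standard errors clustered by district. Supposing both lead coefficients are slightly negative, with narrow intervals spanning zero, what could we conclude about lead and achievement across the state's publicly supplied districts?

The signal of interest runs from lead in water, through children's exposure, to district scores and finally into the analysis file. Some is lost at the start, because system samples imperfectly represent the taps children use, and an annual concentration misses exposure in early childhood. This probably weakens the association and limits any biological interpretation, although an association with measured system lead remains a legitimate target.

Requiring a community supply leaves private wells behind, which matches the stated population. Requiring geographic information should matter little unless many records are missing.

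The decisive loss comes when only records scoring at or above the state average are kept. This selects on the outcome and discards perhaps roughly half the data. If lead lowers a cohort's score from just above average to just below, that record disappears instead of contributing to the slope. High-lead records that remain are disproportionately those with offsetting advantages, measured or otherwise. Poorer districts with older plumbing, where harm could be greatest, are also especially likely to be left out.

Truncation this severe typically pulls a slope towards zero. As a rough illustration, cutting a normal outcome at its mean leaves about 36% of its variance and shrinks a weak slope by a similar factor. Cohort adjustment changes the amount, since districts far above the cutoff lose few records, but it does not restore the missing declines. Covariates and clustered errors cannot repair the selection, and the restricted score range can make intervals look reassuringly narrow around a biased estimate.

The result would therefore show only that no clear association was detected among the retained, higher-scoring records. It would neither establish a negligible association across publicly supplied districts nor prove harm, and any real negative association is probably understated. The score criterion should be removed and the models refitted to all eligible community-supplied records. Differences by achievement level can then be examined using scores from before the study period.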